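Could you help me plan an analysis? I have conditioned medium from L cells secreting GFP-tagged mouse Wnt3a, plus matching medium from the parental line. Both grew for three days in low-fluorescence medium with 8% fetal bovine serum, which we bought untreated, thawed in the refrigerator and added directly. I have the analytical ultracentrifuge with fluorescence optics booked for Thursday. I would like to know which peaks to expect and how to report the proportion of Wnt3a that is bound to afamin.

Your samples are suitable for a standard run. The thing that would change my advice is serum that had been inactivated at 56 °C, because it forms less of the Wnt3a–afamin complex and leaves mostly large assemblies. Yours was bought untreated and thawed cold, so you have no need to add afamin or prepare new cultures.

1. Load both media as collected. Do not concentrate them or add detergent, since either can alter assembly.
2. Spin at 42,000 rpm and 20 °C, recording GFP fluorescence.
3. Measure the medium's viscosity η and density ρ, and fit a sedimentation coefficient distribution, c(s).
4. Convert with s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where v̄ is partial specific volume and w means water at 20 °C.
5. Look for a 4.2 S peak in both samples. This is albumin-associated background, and you should expect almost no Wnt3a monomer.
6. Assign the peak near 7.0 S to the afamin complex. Count the probable trimer near 9.6 S and everything faster as high-molecular-weight material. Leave the larger peaks without masses, because they move on dilution.
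7. Integrate each region and divide by the total area, stating how you handled background. The 7 S fraction is the number you want.

Expect a prominent afamin peak that holds only about a third of the signal. Around half normally lies in the larger assemblies even when the carrier is intact, so finding them does not mean that your preparation has failed. They appear to retain activity, and Wnt-binding proteins such as sFRP2 can dissociate them.

These expectations come mainly from tagged mouse Wnt3a in L cells, which is your system. If you want to confirm the assignment, immunodeplete afamin and check that the 7 S peak shrinks. Otherwise, go ahead on Thursday and report the areas as measured.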